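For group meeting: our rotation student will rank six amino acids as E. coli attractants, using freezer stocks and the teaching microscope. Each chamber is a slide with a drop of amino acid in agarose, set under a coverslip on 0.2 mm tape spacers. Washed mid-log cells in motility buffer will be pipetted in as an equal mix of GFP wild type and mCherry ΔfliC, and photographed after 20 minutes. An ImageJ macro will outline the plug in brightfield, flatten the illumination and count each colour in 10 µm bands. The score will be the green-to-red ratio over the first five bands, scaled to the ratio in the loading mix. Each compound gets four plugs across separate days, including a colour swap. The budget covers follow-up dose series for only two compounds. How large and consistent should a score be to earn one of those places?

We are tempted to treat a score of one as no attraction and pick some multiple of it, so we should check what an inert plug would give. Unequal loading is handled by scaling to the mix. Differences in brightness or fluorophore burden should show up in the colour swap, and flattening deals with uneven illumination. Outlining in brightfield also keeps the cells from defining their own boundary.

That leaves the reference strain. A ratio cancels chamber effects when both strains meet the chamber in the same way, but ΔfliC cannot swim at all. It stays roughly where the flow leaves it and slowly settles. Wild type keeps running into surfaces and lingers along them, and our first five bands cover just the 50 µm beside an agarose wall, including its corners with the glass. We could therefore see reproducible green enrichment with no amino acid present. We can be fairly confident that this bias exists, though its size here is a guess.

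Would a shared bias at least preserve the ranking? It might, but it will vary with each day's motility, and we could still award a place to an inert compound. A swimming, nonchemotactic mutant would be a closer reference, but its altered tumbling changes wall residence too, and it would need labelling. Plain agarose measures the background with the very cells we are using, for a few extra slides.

A blank can only rescue a ratio that is measurable, though. How would a cell that cannot swim get into those first 50 µm? Flow slows beside a wall, and any liquid already coating the plug contains no bacteria. If loading fails to sweep that away, ΔfliC has only Brownian motion. At roughly 0.2 µm²/s, crossing 50 µm takes nearly two hours, whereas swimmers need seconds. We don't know that such a layer persists, but if it does we would be dividing by almost nothing, and dividing by an equally unstable blank would make matters worse.

So we will take ΔfliC out of the score, looking at its profile only to see whether there is a gap. We will divide wild-type density in the first five bands by its plateau far from the plug, and do the same for daily buffer-only plugs. A compound qualifies if all four plugs exceed their blanks by more than the scatter among blanks, and the best two qualifiers get the dose series.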